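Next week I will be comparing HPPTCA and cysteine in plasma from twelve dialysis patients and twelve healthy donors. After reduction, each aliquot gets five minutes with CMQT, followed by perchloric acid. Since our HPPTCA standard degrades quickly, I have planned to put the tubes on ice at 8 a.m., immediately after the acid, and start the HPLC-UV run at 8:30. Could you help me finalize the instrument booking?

Move the booking to 1:30 p.m. and skip the ice. HPPTCA picks up the unused CMQT only gradually once acidified, so your morning run would miss much of it while showing normal cysteine peaks.

Acidify patient, donor and calibration tubes at eight, leave them untouched at room temperature until one, and then centrifuge. Unlike your unlabelled standard, the finished derivative keeps for at least 48 hours, so an evening queue is fine. This week, reinject a spare preparation hourly and after a night's wait to make sure five hours suffices in your laboratory.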